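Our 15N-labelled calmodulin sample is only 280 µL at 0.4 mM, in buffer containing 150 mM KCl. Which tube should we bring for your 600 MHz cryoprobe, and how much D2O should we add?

Bring a 5 mm Shigemi tube matched to D2O, and add 20 µL of D2O. That gives you 300 µL at about 0.37 mM with 6.7% D2O, which is enough for a stable lock and plenty of protein for a good HSQC in 10 to 20 minutes. An ordinary 5 mm tube needs 500 to 550 µL, so you would have to dilute almost twofold.

The good alternative is a 3 mm tube, filled with about 180 µL of the same mixture. It is easier to load and better for titrations, and it leaves some sample in reserve, at the cost of some signal. Confirm that a suitable spinner is available if you choose it. Your 150 mM KCl is fine in either tube, although it will lengthen the proton pulse and cost some cryoprobe sensitivity, more so at 5 mm.

Spin the sample for five minutes at full speed in a microfuge, then load it with a long, fine pipette. Lower the Shigemi plunger slowly, ease out any bubble beneath it, and secure it with Parafilm. Even a small bubble spoils shimming and water suppression, so let the sample warm to room temperature before setting the plunger, and look again just before it goes in the magnet. Centre the liquid column on the coil mark of the depth gauge.

With calmodulin, make sure the calcium state is well defined, because partial loading gives extra or broadened peaks. For the calcium-bound form, about 5 mM CaCl2 is ample, preferably in a buffer other than phosphate, which precipitates it. For the apo form, use decalcified protein with 1 to 2 mM EDTA or EGTA. A pH near 6.5 helps keep exchanging amides visible. Bring a millilitre of matching buffer too, in case the volume needs topping up after transfer.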